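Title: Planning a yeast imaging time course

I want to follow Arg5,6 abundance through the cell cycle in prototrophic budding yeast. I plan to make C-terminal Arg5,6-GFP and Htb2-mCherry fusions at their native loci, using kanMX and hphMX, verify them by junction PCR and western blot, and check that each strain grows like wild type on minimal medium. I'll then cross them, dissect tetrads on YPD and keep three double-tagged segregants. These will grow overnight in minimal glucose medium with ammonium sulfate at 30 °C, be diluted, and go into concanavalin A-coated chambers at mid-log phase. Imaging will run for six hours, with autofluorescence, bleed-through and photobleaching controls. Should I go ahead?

What I need to establish is which protein the GFP will be attached to when it is imaged. ARG5,6 encodes a precursor that enters mitochondria and is cleaved into two enzymes. The N-terminal portion becomes Arg6, acetylglutamate kinase, and the C-terminal portion becomes Arg5, acetylglutamyl-phosphate reductase. A C-terminal tag therefore stays with Arg5, leaving mature Arg6 invisible. The two are made together, but they need not be degraded together, so a cell-cycle change in Arg6 could go unseen.

The planned checks would not remove that problem. Junction PCR would be correct, and growth could be normal. The western should show a main band at roughly 65 kDa instead of roughly 120 kDa for the full fusion, and that normal processing could be mistaken for degradation.

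I also wonder whether GFP could impair import or activity, but wild-type growth without arginine would argue against a serious defect. Arginine repression is little concern in this medium. Ammonium sulfate can weaken G418 selection, but the imaging cultures need no drug because the tags are integrated. Autofluorescence, bleed-through and bleaching already have controls. GFP maturation will smooth rapid changes, although that limits time resolution without invalidating the experiment.

Moving the tag to the N terminus would not help, since it would probably obstruct the mitochondrial targeting sequence or be removed with it.

I would go ahead with one change: define the measurement as mitochondrial Arg5-GFP abundance, using the planned western to confirm that the processed fusion is the dominant species. I am confident about the cleavage, though unsure whether the two products actually differ over the cycle. The risk lies in presenting this trace as the abundance of both, since any claim about Arg6 would need its own measurement.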